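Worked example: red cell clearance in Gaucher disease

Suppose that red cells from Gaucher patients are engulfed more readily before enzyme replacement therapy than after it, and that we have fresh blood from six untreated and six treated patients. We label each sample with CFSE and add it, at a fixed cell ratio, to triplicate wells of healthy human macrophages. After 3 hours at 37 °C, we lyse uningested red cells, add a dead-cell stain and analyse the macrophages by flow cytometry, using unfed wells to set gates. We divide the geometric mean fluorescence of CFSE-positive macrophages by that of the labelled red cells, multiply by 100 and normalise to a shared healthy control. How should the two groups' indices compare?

The detail to notice is that the geometric mean comes only from CFSE-positive macrophages. The index therefore reflects how much each feeding macrophage has eaten, and leaves out how many macrophages fed at all.

How much that matters depends on the level of uptake. As a rough illustration, suppose that red cells are engulfed at random. If average uptake doubles from one to two red cells per macrophage, the average load among positive macrophages rises from about 1.6 to 2.3. If it doubles from only 0.1 to 0.2, that load barely moves, from about 1.05 to 1.10, because nearly every positive macrophage contains a single cell. The geometric mean behaves similarly. Gating thus compresses a difference, and could hide it if uptake were very sparse, but gives no reason for it to reverse. With red cells in the usual large excess for three hours, the more active macrophages have ample opportunity to take several, so greater uptake should raise the load. The percentage of positive macrophages, available from the same files, supplies the other part of the picture.

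The remaining arithmetic preserves the ranking. Dividing by the fluorescence of the labelled red cells corrects for samples that took up different amounts of dye. Multiplying by 100 and normalising to the shared healthy control rescale both groups alike.

We should therefore expect a higher index in the untreated patients. With the healthy control set to 1, their values should generally lie above 1, while those of treated patients should lie closer to it, depending on how fully therapy corrects the red cells. We average each set of triplicates and compare six patients with six. The groups may overlap, and the ratio of their indices will probably understate the difference in total red cells engulfed.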